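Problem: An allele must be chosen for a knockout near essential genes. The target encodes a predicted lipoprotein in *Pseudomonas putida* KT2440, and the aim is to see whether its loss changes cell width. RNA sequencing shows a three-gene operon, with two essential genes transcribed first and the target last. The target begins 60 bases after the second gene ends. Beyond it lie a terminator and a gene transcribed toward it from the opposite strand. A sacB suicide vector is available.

The usual approach is an unmarked in-frame deletion, and its weakness is that an intact reading frame does not guarantee expression of later genes. The deleted DNA may contain an internal promoter or help stabilize the transcript. When essential genes follow the target, that loss can kill the mutant, so counterselection returns only wild type. Such loci may need a retained resistance cassette whose promoter points in the operon's direction.

Here the target comes last. Both essential genes are transcribed before it, and the convergent neighbor is transcribed separately. There is no downstream essential gene for a cassette to support, so make the ordinary in-frame deletion.

Join flanking arms of similar length, around 700 bases each, keeping a few codons at either end of the target and leaving the terminator intact. Select integrants, grow them without antibiotic, and plate on sucrose. Screen with primers outside the arms, expecting about half the segregants to be mutants if there is no fitness cost. Confirm vector loss, sequence the junction, and check that the target supplied in trans reverses any change in width.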